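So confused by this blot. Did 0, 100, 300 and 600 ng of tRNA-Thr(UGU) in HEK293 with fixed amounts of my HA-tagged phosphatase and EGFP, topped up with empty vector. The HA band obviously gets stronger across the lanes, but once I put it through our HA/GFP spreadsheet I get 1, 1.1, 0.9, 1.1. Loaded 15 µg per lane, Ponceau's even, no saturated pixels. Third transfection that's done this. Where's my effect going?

Your effect is most likely being divided out, because tRNA-Thr(UGU) raises EGFP too in HEK293. Threonine tRNAs are scarce in these cells, and EGFP responds even though nearly all its threonine codons are ACC, normally assigned to another isoacceptor. The tRNA's modified wobble U may read ACC too, but that mechanism is uncertain.

For all three transfections, divide HA by its lane's Ponceau signal, then by the same ratio at 0 ng, and average the fold changes. Do the same separately for GFP, which I'd expect to climb about as much. If GFP is flat, or the HA numbers don't follow the bands, check the spreadsheet references, band boxes and background subtraction.

If both climb, two less likely causes are worth excluding.

1. The filler isn't neutral. Your zero lane has the most empty vector, and if that carries a strong promoter such as CMV, it competes with both expression plasmids. Replacing it with tRNA plasmid then lifts both proteins. Use the tRNA plasmid's own backbone with just the tRNA gene removed.
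2. Delivery improves across the series. A dirty or misquantified empty vector prep can do this even at nominally constant DNA, and Ponceau won't correct for it. Use fresh endotoxin-free preps, measured by fluorometry.

To check, repeat 0 and 600 ng with fresh, matched backbone, and add 600 ng each of your old filler and an unrelated tRNA. Also titrate the tRNA on EGFP without the phosphatase, which could itself affect GFP. Split the cells for a blot and RT-qPCR of both transcripts against an endogenous reference, with DNase treatment and no-RT controls because plasmid carries over. If the rise disappears against the new backbone, it was the filler. If both mRNAs rise with the proteins, suspect delivery, transcription or mRNA stability, which the tRNA itself may improve. More protein per mRNA points to translation, and the unrelated tRNA tells you whether that is specific to yours.

Report HA and GFP separately against total protein, since flat HA/GFP only means they respond about equally. Before calling the increase codon-specific, test a phosphatase with the relevant threonine codons synonymously recoded. Compare the sizes of the responses, because the recoded version may still rise, as EGFP does.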